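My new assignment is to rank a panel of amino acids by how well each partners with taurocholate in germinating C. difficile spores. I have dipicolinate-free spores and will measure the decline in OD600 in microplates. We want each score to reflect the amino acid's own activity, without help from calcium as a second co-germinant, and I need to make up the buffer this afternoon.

Putting chelator everywhere is tempting, but good amino acids could then score zero. These spores seem to require low-micromolar calcium, likely as a cofactor, whereas signaling takes far more. I'll therefore screen in ordinary buffer, neither adding calcium nor removing it.

I'll examine depletion on the side with glycine, stepping EGTA from zero to 50 µM. At the first dose that nearly abolishes germination, I'll cross EGTA with equimolar CaCl2, each present or absent. If calcium relieves inhibition but does nothing alone, that supports a trace requirement in my buffer.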